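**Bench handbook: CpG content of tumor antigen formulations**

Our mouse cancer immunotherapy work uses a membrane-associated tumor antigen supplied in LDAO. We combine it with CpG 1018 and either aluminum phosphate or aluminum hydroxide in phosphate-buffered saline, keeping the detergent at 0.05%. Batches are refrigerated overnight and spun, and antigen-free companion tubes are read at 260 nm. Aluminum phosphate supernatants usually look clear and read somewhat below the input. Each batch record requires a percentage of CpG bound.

Entering all missing CpG as bound may record adsorption that never happened. LDAO at 0.05% can pull free CpG out of solution at pH 7 in physiological salt, apparently by precipitation, with nothing visible. Steps 2 and 4 matter most.

1. **Add up the final LDAO.** Include the antigen stock, because carryover persists even with detergent-free diluent.
2. **Prepare three aluminum-free controls in replicate.** Use CpG with no LDAO, carryover LDAO and 0.05% LDAO at every planned pH. The detergent-free tube is essential because the others can lose CpG themselves, skewing binding either way.
3. **Copy the batch process.** Mix for two hours, refrigerate overnight and spin, since shorter handling might miss the loss.
4. **Determine recovery.** Against matched blanks, CpG 1018 in mg/mL is A260/(25.6 × path length in cm), multiplied by any dilution factor. Divide by the detergent-free result. If recovery falls short, leave out one ingredient at a time to find the culprit.
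5. **Calculate binding only after full recovery within replicate error.** Use 100 × (1 − supernatant/control). The same restriction applies to isotherms, which would otherwise fit two processes as one.
6. **Check zeta potential without CpG.** Partial depletion by a negative adjuvant points first to detergent incompatibility. This includes aluminum hydroxide in 200 mM phosphate.
7. **Reformulate if controls fail.** Cut LDAO if the antigen tolerates it. Alternatively, adsorb 0.3 mg/mL CpG to 0.75 mg/mL aluminum hydroxide in about 2 mM phosphate before adding antigen, as bound CpG seems protected.
8. **Recheck complete and stored batches.** With antigen present, losses can persist at 0.001–0.004% LDAO.

Support for this effect is narrow, and other labs' experience is mixed. Confirm it with our materials and repeat the controls whenever the buffer or detergent changes.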